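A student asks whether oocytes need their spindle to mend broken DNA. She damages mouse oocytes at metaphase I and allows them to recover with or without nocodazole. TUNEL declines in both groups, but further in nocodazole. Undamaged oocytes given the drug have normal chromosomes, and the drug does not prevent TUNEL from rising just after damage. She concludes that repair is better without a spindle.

**Question 1. What else could explain the decline, and why do her controls leave it open?**

The breaks are probably being under-detected. Damaged bivalents recovering without microtubules lose their cross shape and their normal cohesin and condensin organisation, and can label weakly while substantial damage persists. The enzyme is thought to be unable to reach the breaks, though this has not been shown directly.

The change requires damage and spindle loss together, and develops during recovery. Her drug-only control lacks the damage, and her early control lacks the recovery. Neither tests the assay in the group on which her conclusion rests.

**Question 2. How should she distinguish the explanations?**

She should gather undamaged, freshly damaged and recovered oocytes, each with and without nocodazole, keeping some for comets. Before considering brightness, she should score the proportions of cruciform bivalents and normal SMC3 and SMC4 axes. Structural differences make a TUNEL comparison unreliable.

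Next she should run comets, in which lysis removes the need for enzyme access. The alkaline form also picks up single-strand lesions, so a double-strand claim requires the neutral form too. For each assay and replicate, she calculates:

Fraction remaining = (recovered − undamaged)/(freshly damaged − undamaged).

Better repair requires a smaller fraction by comet as well. Persistent tails with low TUNEL and disorganised bivalents indicate undetected damage.

Finally, she should measure the chromosome-to-pole ratio of phosphorylated MDC1. Recruitment of the repair-promoting CIP2A–MDC1–TOPBP1 complex needs microtubules, so a weakened rise argues against her conclusion. Taxol supplies a contrast in which microtubules are stabilised and structure suffers less.

**Question 3. What may she report in the meantime?**

After inspecting her spreads for disorganisation, she may report the lower signal and say that it probably reflects reduced labelling of altered chromosomes. Her TUNEL data alone establish neither improved nor impaired repair, and no established factor can correct them.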